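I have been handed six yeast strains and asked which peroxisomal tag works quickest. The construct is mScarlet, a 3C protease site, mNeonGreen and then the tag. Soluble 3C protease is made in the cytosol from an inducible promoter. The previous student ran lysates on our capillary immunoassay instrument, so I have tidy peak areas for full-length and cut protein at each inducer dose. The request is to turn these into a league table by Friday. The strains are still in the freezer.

Those peaks only measure import if cutting stops at the peroxisomal membrane. Peroxisomes admit folded complexes, so 3C could ride in on the reporter and finish the job inside. A capillary would then undercount import just as a blot would, however precise its peaks. Protease entry is an inference, but I can check for continued cutting by looking for strongly red peroxisomes in strains with little full-length protein.

What I need is the location of mScarlet, because it stays inside even if it is cut there. I will thaw the strains and take unsaturated live confocal images with fixed settings. The green channel will mark peroxisomes. After background subtraction, B is mean red brightness in peroxisomes divided by that in cytosol.

Brightness is only concentration, so I will calculate f = Bv/(Bv + 1 − v), using a peroxisomal volume share v of about 0.0085. I will rank by f at one matched protease level with measurable red in both places. Red should be punctate without protease and diffuse without a tag.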